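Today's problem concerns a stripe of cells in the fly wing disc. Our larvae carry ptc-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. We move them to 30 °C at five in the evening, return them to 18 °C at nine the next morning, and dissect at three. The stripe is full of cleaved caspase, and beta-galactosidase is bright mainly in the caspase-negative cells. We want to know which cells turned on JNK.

If you answer "only the survivors," you may be leaving out cells that responded and then lost the evidence. The reporter appears hours after caspase activation and is depleted late in apoptosis, probably by death itself. Sixteen hours of induction plus recovery lets dying cells reach that late stage.

So repeat the experiment and accept less killing. Raise larvae at 18 °C, give them 6 hours at 30 °C, and dissect after another 6 hours at 18 °C. Now expect puc-lacZ in both dying and surviving cells. Compare these with identically shifted discs lacking hid and with discs fixed as the pulse ends, which should show caspase but little induced reporter.

These times rest on limited qualitative imaging, so let your staining correct them. If caspase is active and the reporter is at baseline, extend recovery. If death is extensive and only survivors are labeled, shorten the pulse.

Finally, score GFP separately. A labeled survivor inside the stripe could be responding to its own Hid, so it cannot prove signaling from dying neighbors.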